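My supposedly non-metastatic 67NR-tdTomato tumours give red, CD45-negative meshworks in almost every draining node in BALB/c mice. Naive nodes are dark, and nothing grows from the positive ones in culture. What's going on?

Most likely you're seeing follicular dendritic cells (FDCs) holding tdTomato. BALB/c mice can make antibodies against this foreign protein, and FDCs retain it, probably as immune complexes, whether or not the tumour has spread. They are CD45-negative and form meshworks, which fits your dark naive nodes and negative cultures.

Stain a spare section for CD21/35 in far red, IgD or B220 in green and DAPI. Red signal following CD21/35-bright processes inside B cell follicles all but settles it. Anti-mouse IgG on the adjacent section should light up the same network.

If the signal follows the sinuses instead, try LYVE-1, since lymphatic endothelium also stores antigen, and CD169 for macrophages. Real metastasis is least likely, and would appear as plump cells with uniformly red cytoplasm, usually starting under the capsule. Don't rely on keratin to exclude it, because 67NR is quite mesenchymal.

For scoring, exclude the FDC networks and count only intact, nucleated cells with red cytoplasm that lack CD21/35 and the sinus markers. FDCs have large nuclei of their own, so check candidates near follicles with confocal z-stacks. Anti-RFP staining won't help, as it also detects captured protein. If doubt remains, run tdTomato qPCR on node genomic DNA, with naive nodes spiked with known cell numbers as standards. Check too that a digested piece of primary tumour grows under your culture conditions.

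For future cohorts, an H2B-fused reporter makes real cells easier to recognise, while reporter-tolerant hosts address the antibody response itself. If you compare lines, collect nodes at matched primary tumour sizes, so that faster growth isn't mistaken for greater spread.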